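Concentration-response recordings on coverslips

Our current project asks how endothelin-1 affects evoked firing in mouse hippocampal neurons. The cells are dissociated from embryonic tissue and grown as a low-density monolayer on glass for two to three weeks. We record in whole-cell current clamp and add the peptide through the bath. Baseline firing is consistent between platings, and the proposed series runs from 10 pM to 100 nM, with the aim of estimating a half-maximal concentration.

Nanomolar endothelin-1 causes trouble in acute slices, where it constricts surviving vessels and destabilizes recordings. A dissociated monolayer has no vessels, so the slice ceiling of roughly 200 pM does not apply. Run the full series as proposed.

1. Prepare half-log dilutions from 10 pM to 100 nM, because a potency estimate needs points on both sides of the midpoint.
2. Use one concentration per coverslip, since responses may wash out slowly or desensitize.
3. Apply identical current steps before and during exposure, so that each cell provides its own baseline for firing frequency and threshold current.
4. Interleave time-matched vehicle recordings and require series resistance to stay within 15% of baseline. These routine checks catch rundown and failing access.
5. Fit a Hill curve to the vehicle-corrected responses from several independent platings. Report a half-maximal concentration only if the response reaches a plateau, since the fit is otherwise poorly constrained.
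6. Test antagonists with and without peptide to separate blockade from their own effects. Blockade here supports the involvement of endothelin receptors on the cultured cells.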